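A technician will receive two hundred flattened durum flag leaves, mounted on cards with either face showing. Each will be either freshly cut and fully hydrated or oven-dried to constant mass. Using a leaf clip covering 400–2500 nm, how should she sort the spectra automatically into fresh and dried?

Model answer: The samples present different surfaces, and a score influenced by surface structure can misplace them. Wheat's lower face reflects more near-infrared and less at 1600 nm, probably because of structure or composition. Indices contrasting those bands make it look wetter, although the strong water bands point the other way. Subtle comparisons therefore need a face test or model-fitted water thickness.

To cause misclassification, however, that offset must rival the gap between classes. Oven drying removes nearly all the water, changing the spectrum far more than turning a leaf over does.

She should scan the leaves as mounted, calculate the ordinary index (R860 − R1600)/(R860 + R1600) from reflectance, and place a threshold between the two clusters. The higher cluster is fresh.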